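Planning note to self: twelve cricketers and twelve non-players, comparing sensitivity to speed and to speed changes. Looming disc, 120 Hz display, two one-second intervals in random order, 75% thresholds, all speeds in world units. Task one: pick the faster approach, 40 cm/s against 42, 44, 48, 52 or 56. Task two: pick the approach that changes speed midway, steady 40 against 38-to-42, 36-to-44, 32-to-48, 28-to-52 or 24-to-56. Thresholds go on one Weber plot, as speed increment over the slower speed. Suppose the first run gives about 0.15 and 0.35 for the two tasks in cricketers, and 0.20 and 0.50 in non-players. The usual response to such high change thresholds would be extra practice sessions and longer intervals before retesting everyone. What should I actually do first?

Practice and longer intervals make sense if people really are poor at seeing changes, so we should ask whether these numbers show that. At 120 Hz, each half of an approach gets 60 frames, so the display is an unlikely limit. Random order takes care of a preference for either interval. Half a second at each speed might cost some sensitivity, but we only need that explanation if there is a deficit to explain.

What could we use to pick the correct interval? In task one, the faster disc also travels farther, which could help. In task two, both discs average 40 cm/s and cover the same distance. However, the changing disc always finishes faster than the steady one, so we could succeed by choosing the faster ending, without ever seeing a change.

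We can test that against the thresholds. For cricketers, 0.35 corresponds to about 34 rising to 46, since 12 divided by 34 is 0.35. Their task one threshold of 0.15 also means 46 against 40. For non-players, 0.50 corresponds to 32 rising to 48, and their 0.20 means 48 against 40. Both groups therefore reach threshold at the same final speed in both tasks. Comparing endings predicts the whole apparent gap, with no need for a distance advantage or a shortage of practice or time. The plot counts the full step in task two, while observers may be using only the half above 40.

So we should hold off retesting and first replot each person's existing data as final speed relative to the steady 40, to see whether the two psychometric curves coincide. I am confident these thresholds do not establish poorer change sensitivity, though the strategy itself remains an inference. If the curves overlap, we should vary base speed widely and independently between intervals before bringing anyone back, so that a fast ending no longer identifies the change.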